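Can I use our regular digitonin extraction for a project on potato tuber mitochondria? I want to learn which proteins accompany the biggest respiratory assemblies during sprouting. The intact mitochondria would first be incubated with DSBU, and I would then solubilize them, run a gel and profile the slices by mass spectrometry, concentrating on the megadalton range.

Test it before committing. In Arabidopsis chloroplasts, DSBU given before solubilization, but not after, cuts digitonin recovery in a dose-dependent way. There, on limited evidence, the usually avoided SDS outperforms mild detergents for protein and cross-links at 2–9 MDa. Whether mitochondria behave similarly is unknown.

Cross-link with 1 mM DSBU, then split the sample among 1% SDS, 5% digitonin and 2% dodecyl maltoside. Add SDS to the cleared mild extracts, include an SDS control without DSBU, and treat masses as apparent. Choose whichever extraction gives the most cross-link-dependent, high-mass material by mass spectrometry.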